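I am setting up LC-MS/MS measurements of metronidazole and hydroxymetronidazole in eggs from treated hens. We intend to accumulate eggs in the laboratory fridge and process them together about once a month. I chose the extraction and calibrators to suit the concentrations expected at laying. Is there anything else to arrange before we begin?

Arrange freezer space. Homogenise eggs on arrival, assay a portion, and store single-use aliquots at −20 °C, where both residues last a month. A month's refrigeration removes most of each, and internal standards added afterwards cannot compensate.

If you must use the fridge, choose your extraction and calibrators to reach below 0.40 times the starting metronidazole and 0.25 times the starting hydroxymetronidazole. These monthly factors have limited support, so use them only for planning, and check them early by comparing stored aliquots with their arrival results.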